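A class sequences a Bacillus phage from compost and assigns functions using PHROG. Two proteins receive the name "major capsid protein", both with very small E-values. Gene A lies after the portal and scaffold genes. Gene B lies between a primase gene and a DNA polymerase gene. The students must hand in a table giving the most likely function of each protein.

An E-value measures similarity to a family and does not test the accuracy of the family's name.

**1. Which assignment needs investigating, and why?**

Gene B does, because this role is normally single and A sits with the head genes. Position alone cannot settle the matter, since phage genomes are mosaic.

**2. What should the students do?**

They should confirm membership with HHblits profiles built against UniRef30 (probability at least 80%, E-value at most 1e-4). They should then search pdb70 with every profile, including named ones, considering broad matches with probability above 80% and E-value below 1e-3.

**3. Suppose B matches helicase structures along most of its length. What should they report?**

They should report a putative helicase, because fold and neighbors agree and A supplies the capsid. They should record the original label, release and evidence, and check the arrangement in relatives. The same reasoning makes phrog_800, a "terminase small subunit" in September 2021, a probable deoxynucleoside kinase. Conflicting or uninformative evidence would leave B uncertain.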